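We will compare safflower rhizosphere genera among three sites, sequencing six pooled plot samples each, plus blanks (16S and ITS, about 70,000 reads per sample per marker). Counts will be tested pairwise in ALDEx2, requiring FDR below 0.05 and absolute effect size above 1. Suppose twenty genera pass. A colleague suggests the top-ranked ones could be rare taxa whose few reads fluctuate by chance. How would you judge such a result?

I start with what the counts respond to, which is each genus's share of the amplified DNA. At 70,000 reads, a genus at 0.003% yields about two reads, so zero in one sample and five in another can be pure chance. If I ranked by raw fold change, my colleague's worry would be serious.

ALDEx2, however, draws many plausible compositions from each sample's counts, and a handful of reads produces a very wide spread of log-ratios. Its effect size divides the difference between sites by the spread within them, including that sampling uncertainty. To exceed 1 and pass FDR, a genus must differ fairly consistently across six plots per site. If the sites were really alike, I would expect rare genera to show occasional large fold changes but small effect sizes, with usually nothing passing. Twenty would be very hard to get that way.

What else could give a consistent signal? Reagent contamination could, if it tracked site, but soil is rich in DNA and the blanks should expose any major contaminant. A bloom of one genus could also depress the others' proportions. Centred log-ratios largely resist that unless much of the community shifts in one direction.

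I would therefore accept the twenty as credible differences in relative abundance among these sites, allowing that one or so may be false. I would show the per-plot counts for the leaders and check them against the blanks, expecting them to hold. Low counts are much more likely to have hidden real differences than to have produced the top hits.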